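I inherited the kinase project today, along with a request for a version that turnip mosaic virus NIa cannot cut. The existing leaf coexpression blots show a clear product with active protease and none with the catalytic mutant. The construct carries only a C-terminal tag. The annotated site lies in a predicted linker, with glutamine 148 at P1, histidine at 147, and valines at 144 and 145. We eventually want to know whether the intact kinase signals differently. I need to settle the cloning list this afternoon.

Those adjacent valines, at P5 and P4, make me wary of ordering Q148A alone. If I slide the cut back one residue in that mutant, valine 144 sits at P4 and my new alanine sits at P1′. I would be supplying two features the enzyme strongly prefers, and it might then cut after histidine 147. The products would look just like the usual ones on a gel.

So I will also order H147A/Q148A, which removes the histidine that would serve as the substitute P1. Before ordering, I will rescan it from P8 to P3′, shifting up to two residues each way and looking for any new pairing of P4 valine with P1′ alanine, serine, glycine or threonine.

I need an N-terminal tag too, since one fragment may barely accumulate. Wild type and both mutants will go into leaves together, each with active and inactive protease. Only missing fragments will count as resistance, because a stronger full-length band could mean partial cleavage.

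This reasoning rests on one protein whose shifted cut was never mapped. If Q148A is cut, locating the bond will take terminal sequencing or mass spectrometry.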